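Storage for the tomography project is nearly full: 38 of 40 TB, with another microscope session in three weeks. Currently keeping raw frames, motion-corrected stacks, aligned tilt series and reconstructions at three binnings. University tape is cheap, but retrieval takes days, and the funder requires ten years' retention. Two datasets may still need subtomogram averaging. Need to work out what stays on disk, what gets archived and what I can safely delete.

I'll archive the raw frames and processing metadata, keep only active work on disk, and delete the intermediates once the archive is verified. The frames and my manual work are the only things computing time can't replace.

Tape gets every dataset's frames, with gain references, defect files, mdoc files, tilt angles, dose records, alignments, CTF estimates, picks, segmentations, scripts and software versions. Final maps and tomograms behind published figures go too. Any uncompressed integer MRC frames should first become lossless LZW TIFF, which often shrinks them severalfold. I'll bundle by dataset with checksums and a README, request two copies in separate locations, and confirm that this meets the funder's ten-year terms. Published data can also go to EMPIAR.

On disk, the two averaging candidates keep their frames, unaligned motion-corrected stacks, metadata and picking tomograms, with directory paths intact. Warp and RELION extract particles from the tilt images, so unbinned reconstructions are usually unnecessary, but later refinement can use the frames. If averaging is months away and space stays tight, those frames can wait on tape. Everything else keeps just its metadata and one coarsely binned tomogram per series for browsing.

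I can delete the aligned tilt series and spare binnings throughout, plus the motion-corrected stacks for finished projects. The least binned reconstructions go first, since each twofold binning cuts the size eightfold. The exception is anything whose frames or alignment files are missing, which gets archived as it stands.

This week I'll total usage by file type and start the tape transfer, because 20 TB takes over two days even at a sustained 100 MB/s. In week two I'll verify checksums, restore one dataset and rebuild a tomogram from that copy alone. Deletion follows once that works, aiming for free space of at least twice the last session's processed footprint. From the next session on, frames go to tape as they're collected.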